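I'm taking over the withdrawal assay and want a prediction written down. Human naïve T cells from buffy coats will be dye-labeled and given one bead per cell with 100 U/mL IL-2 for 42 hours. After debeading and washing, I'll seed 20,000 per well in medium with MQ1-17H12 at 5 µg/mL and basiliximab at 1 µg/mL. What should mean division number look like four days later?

That endpoint comes after a long stretch without support. Cutting off an input stops everything it provides, including upkeep, and an average becomes unstable as the individuals behind it disappear.

These antibodies block IL-2 and CD25, so I expect heavy death and an erratic day-four mean. I can't confidently say which way it will err, only that I risk losing the plateau I'm after.

I'll change the replating medium to contain 31.6 U/mL IL-2 as well as both antibodies. On paper, exceeding their neutralizing capacity ought to prolong proliferation. In these cells it improves survival and leaves division essentially as it was. My revised prediction is the same early rise, followed by a plateau with enough cells to trust. I'll keep some antibodies-only wells to measure the survival gain, and cut the IL-2 if the supplemented cells divide further.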